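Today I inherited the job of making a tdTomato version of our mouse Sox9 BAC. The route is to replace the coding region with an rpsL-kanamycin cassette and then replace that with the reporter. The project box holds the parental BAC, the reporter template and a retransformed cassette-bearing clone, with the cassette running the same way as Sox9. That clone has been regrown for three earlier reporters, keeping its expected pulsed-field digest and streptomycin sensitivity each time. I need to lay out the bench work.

Is there any reason to rebuild the intermediate? A temporary cassette can make a BAC hard to recover or maintain in E. coli when it faces one way. Human transthyretin is the known case, where it needs to oppose the gene, and at an untested locus I would make both versions. But this clone already exists and stays intact through regrowth. That settles the question for this construct, so I will use it as it is and do the ordinary exchange.

1. I will streak the stock on kanamycin plus the backbone antibiotic and pick a single colony. A patch on streptomycin will provide the routine check that counterselection still works.

2. I will amplify tdTomato with its own start and stop codons. The forward primer will carry the 50 sense-strand bases before the Sox9 start codon, and the reverse primer will carry the reverse complement of the 50 after its stop codon. This puts the reporter in the gene's direction. I will treat the product with DpnI and purify it.

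3. I will restore the recombineering functions, induce them and electroporate the product. A second aliquot of cells will receive no DNA, to show the background.

4. After recovery, I will plate on streptomycin plus the backbone antibiotic, leaving out kanamycin.

5. I will screen both reporter junctions by PCR and check for kanamycin sensitivity. Streptomycin resistance alone is insufficient, because a mutation or deletion in the cassette's rpsL also permits growth.

6. I will electroporate DNA from a positive clone into a fresh host to remove any remaining intermediate.

7. I will compare its pulsed-field digest with the predicted pattern, sequence the reporter and both junctions, and freeze the confirmed clone.

The only oligos I need are those for amplifying and checking tdTomato.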